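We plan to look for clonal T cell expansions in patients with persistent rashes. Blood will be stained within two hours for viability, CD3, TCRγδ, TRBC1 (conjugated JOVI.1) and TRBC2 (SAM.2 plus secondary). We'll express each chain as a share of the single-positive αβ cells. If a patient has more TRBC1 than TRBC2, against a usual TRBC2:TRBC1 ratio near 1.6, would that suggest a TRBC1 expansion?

Deteriorating samples are the usual concern, but prompt staining with a viability dye covers that. I'd look instead at a calculation that discards whatever neither label detects. If one label misses more of its targets than the other, the discarded cells come mostly from one side, while the remainder still adds up to a reassuring 100%.

Your weaker label may be SAM.2. Imagine a sample with 37% TRBC1+ and 60% TRBC2+ cells, in which only 36% stain for TRBC2. An ordinary ratio of 1.6 becomes just under 1, and you pursue an expansion that isn't there.

So that result alone wouldn't support your conclusion. SAM.2 can undercount relative to JX1.1 in indirect staining, and normalising to single positives doesn't cancel the loss. This isn't seen consistently across laboratories, so find out whether it happens in yours.

Run the panel on several healthy donors, confirming that the secondary detects only SAM.2 and that JOVI.1 stays as bright as it is alone. Look for two separate clusters, about 1–2% double positives and no more than about 3% double negatives. Many double negatives alongside well-resolved TRBC1 would be a reason to test another clone. Don't substitute the TRBC1-negative fraction in patients, because tumours can lack both chains, and TRBC1 alone can give spurious dim subsets even without cancer. Use the validated pair, and report every quadrant as a percentage of all αβ T cells.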